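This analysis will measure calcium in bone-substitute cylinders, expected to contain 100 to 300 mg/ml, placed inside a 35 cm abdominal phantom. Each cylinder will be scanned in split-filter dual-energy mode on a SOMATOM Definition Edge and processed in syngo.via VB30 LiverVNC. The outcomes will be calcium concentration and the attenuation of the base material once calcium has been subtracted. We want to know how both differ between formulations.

A quick run on default settings could report values pinned at the end of the HU scale as properties of the cylinders. LiverVNC applies an iodine beam-hardening correction that overcorrects calcium at this size. Split-filter virtual non-calcium values can saturate low with a head-derived calcium ratio and high with a body-derived one, so changing the ratio alone is insufficient.

1. We will disable the correction for all measurements.
2. We will scan 50, 100 and 300 mg/ml standards in the 35 cm phantom in split-filter mode.
3. We will fit low-energy HU against high-energy HU and enter the slope as calcium's ratio, expecting about 1.14.
4. On a separate scan, we will compare the standards' virtual non-calcium values with calcium-free base material read in the ordinary mixed image.

We will not borrow the 20 cm ratio of 1.19, which costs roughly 200 HU at high concentrations. Nor will we extrapolate from sequential scans, where the ratio rises with size instead of falling. Formulations will be compared once the standards match the control within a tolerance fixed beforehand.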